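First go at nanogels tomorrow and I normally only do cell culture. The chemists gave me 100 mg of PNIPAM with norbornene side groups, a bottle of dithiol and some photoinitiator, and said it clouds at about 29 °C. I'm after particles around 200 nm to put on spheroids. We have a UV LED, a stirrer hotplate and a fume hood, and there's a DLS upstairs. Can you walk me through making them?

You'll warm the polymer so its chains gather into particles, then lock them together with UV. Today, ask the chemists for the dithiol amount giving one thiol per norbornene in 10 mg of polymer, and confirm that the initiator suits water and your LED.

Dissolve 10 mg in 10 mL of cold ultrapure water in a glass septum vial, avoiding PBS because salt causes clumping. In the hood, add the dithiol and about 1 mg of initiator, both from stock solutions. Wrap in foil and bubble with nitrogen for 15 minutes if available.

Stir in a preheated 45 °C water bath for ten minutes, until opalescent. Remove the foil and irradiate for ten minutes, still warm, with the LED shielded and UV glasses on.

Run DLS at 20 and 37 °C. Success means particles that persist and swell when cool. If they're too large at 37 °C, halve the polymer concentration, or double it if too small. If you see only 10 nm material when cool, try fresh initiator and longer exposure. Should that fail, the dithiol may be staying outside the particles. Ask the chemists to help you drip polymer, dithiol and a suitable initiator together from tetrahydrofuran (THF) into hot water in the hood, evaporating the THF before irradiating. This may trap the reagents inside, but it's uncertain for your polymer, so repeat the cooling check.

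Dialyse against cool water for three days, changing it twice daily, as leftover reagents can harm cells. The particles will probably stick in a 0.22 µm filter, so use sterile water and handle them aseptically. Before dosing spheroids, check their size in your medium at 37 °C, where they'll be collapsed and may aggregate.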